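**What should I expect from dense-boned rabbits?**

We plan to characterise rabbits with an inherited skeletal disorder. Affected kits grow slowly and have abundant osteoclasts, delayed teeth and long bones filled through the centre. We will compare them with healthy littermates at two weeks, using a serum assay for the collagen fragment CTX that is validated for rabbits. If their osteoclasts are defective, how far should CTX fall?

**Best answer**

You are comparing a signal between structures that offer very different opportunities to generate it. Wherever structure contributes to a score, the wrong candidate can come out ahead. In image alignment, for example, a region straddling tissue and blank glass can outscore the correct location, because the software credits that contrast as shared information.

Your affected kits may get similar unearned credit from a large bone surface bearing many osteoclasts. This probably explains why some mice have CTX well above normal although their osteoclasts remove almost nothing. For rabbits I can only offer that as a suspicion, but CTX might not fall at all, and you could dismiss a real defect.

A direct resorption assay should settle it, and I'd run one for every affected line. Don't substitute a ratio to the osteoclast enzyme TRAcP 5b, as defective cells may release that poorly too. Because bone occupies the marrow, use spleen precursors from affected and healthy kits, starting with six of each. Pilot the mouse doses of 25 ng/ml M-CSF and 50 ng/ml RANKL, confirm that multinucleated TRAP-positive cells form, and compare the area resorbed per osteoclast on bone slices.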